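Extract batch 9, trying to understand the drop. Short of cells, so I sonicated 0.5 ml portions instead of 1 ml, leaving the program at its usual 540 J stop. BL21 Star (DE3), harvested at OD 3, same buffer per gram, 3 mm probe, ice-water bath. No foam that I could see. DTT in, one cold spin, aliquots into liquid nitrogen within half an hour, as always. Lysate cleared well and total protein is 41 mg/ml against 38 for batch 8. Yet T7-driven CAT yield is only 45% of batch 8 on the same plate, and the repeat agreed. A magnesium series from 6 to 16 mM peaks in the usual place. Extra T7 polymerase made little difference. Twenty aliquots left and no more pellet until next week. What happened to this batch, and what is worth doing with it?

You most likely over-sonicated it, and a run-off incubation may recover some activity. Putting 540 J into 0.5 ml doubled the dose to 1,080 J/ml, and small volumes heat quickly even in ice water. Good clearing and 41 mg/ml don't show that it works. Your magnesium and polymerase tests also point towards translation or energy regeneration.

BL21 Star does well without run-off at your usual dose but benefits after harsh lysis, possibly because it removes interfering nucleic acids and debris. I'd spend two or three aliquots as follows:

1. Incubate one at 37°C for an hour, spin at 12,000 g for 10 minutes at 4°C and test the supernatant against untreated batch 9. Run-off normally precedes freezing, so confirm it helps before treating more.
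2. Compare batch 9 with batch 8 and a 1:1 blend at the same total extract volume. An intermediate or better yield fits lost activity. A yield at or below batch 9's suggests an inhibitor.
3. Try about 0.75 and 1.25 times your usual extract fraction, since more may partly offset lost activity and less may relieve inhibition.

Don't expect full recovery. Keep the rest for template checks and qualitative screens with their own controls, and save batch 8 for quantitative work.

Next week, return to 1 ml at 540 J without run-off, or start at about 270 J for 0.5 ml, using 10 second pulses with at least equal rests. If cells allow, compare 200, 270 and 350 J, because the scaling is only approximate.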